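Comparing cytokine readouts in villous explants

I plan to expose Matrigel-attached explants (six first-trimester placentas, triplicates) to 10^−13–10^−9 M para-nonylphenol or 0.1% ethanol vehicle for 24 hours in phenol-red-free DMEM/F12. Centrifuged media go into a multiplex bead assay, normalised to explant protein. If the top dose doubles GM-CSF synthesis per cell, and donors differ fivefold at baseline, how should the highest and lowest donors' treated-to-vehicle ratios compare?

Each donor is compared with her own vehicle wells, so baseline output should divide out. A donor going from 10 to 20 units and one going from 50 to 100 give the same ratio. What matters is whether anything breaks the proportionality between synthesis and your readout.

One possibility is that nonylphenol damages the explants, so that leakage or cell loss changes the GM-CSF in the medium. However, its membrane toxicity generally needs micromolar concentrations, and your top dose is 1 nM, roughly a thousandfold or more below that. GM-CSF is also secreted as it is made, leaving little stored material for dying cells to spill. Damage would have to be substantial and unequal between donors to separate their ratios, which is unlikely at this dose over 24 hours. Ordinary culture stress and the ethanol are shared with the vehicle wells.

An additive background would cancel less neatly, because it would compress the lowest donor's ratio most. It would have to be an appreciable fraction of her signal, though. Blank subtraction deals with medium background, and Matrigel is mouse-derived and should contribute little to a human GM-CSF assay. Bead assays typically reach low picogram-per-millilitre levels, so just confirm that her vehicle wells sit within the standard curve. Any Matrigel carried into the protein measurement should affect treated and vehicle explants alike, mainly adding scatter.

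You should expect about the same treated-to-vehicle ratio in the highest and lowest donors, close to two. If induction takes several hours, both will fall somewhat below two, because the medium accumulates output over the whole day. The highest donor's absolute increase will be about five times larger, but her fold response will be the same, so analyse the within-donor log ratios.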